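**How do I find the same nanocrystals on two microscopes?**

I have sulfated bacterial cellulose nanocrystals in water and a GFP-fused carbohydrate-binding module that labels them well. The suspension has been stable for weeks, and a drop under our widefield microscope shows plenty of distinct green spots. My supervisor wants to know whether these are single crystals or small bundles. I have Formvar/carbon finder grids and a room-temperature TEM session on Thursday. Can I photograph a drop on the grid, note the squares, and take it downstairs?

**Best answer**

Put the crystals in 1% gelatin before you take either image. A plain drop has to dry before TEM, and the retreating water drags crystals around and clumps them, even if they are stable in suspension. Your photograph would show an arrangement that no longer exists. Fiducial beads cannot rescue it, because the crystals move independently, and drying first sharply dims GFP. Gelatin keeps them separate, bright and in place, and you can still see them in TEM.

1. Dilute the crystals to 0.002 mg/mL. Label them with 0.05 mg/mL of your GFP fusion for 30 minutes at room temperature.
2. Mix 1:1 by mass with 2% gelatin, using about 50 µL of each. Food-grade gelatin is fine.
3. Hold at 45 °C for 15 minutes, then cool to room temperature.
4. Put 5 µL on a finder grid, wait 2 minutes, and blot the excess.
5. Image promptly with a GFP or FITC filter, using 10× for mapping and a 40×/0.95 air objective for spots. Record landmarks and stay within the openings, since the bars can give background.
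6. Let the grid dry and find those spots in TEM. Do not wash or stain it, because rewetting could shift the crystals.

Check that neighboring spots form the same pattern in both images, then let TEM decide which are single crystals, since fluorescence resolves about 200 nm at best. Dilute if spots overlap, and blot more thoroughly if TEM contrast is weak.

Also image a gelatin-only blank, and compare dimensions with a separate, negatively stained grid without gelatin. Use that grid for sizing, as lengths can come out greater in gelatin. The evidence for this method is limited, and residual movement has not been quantified. A match shows that a single crystal is detectable, but does not tell you what fraction you detect.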